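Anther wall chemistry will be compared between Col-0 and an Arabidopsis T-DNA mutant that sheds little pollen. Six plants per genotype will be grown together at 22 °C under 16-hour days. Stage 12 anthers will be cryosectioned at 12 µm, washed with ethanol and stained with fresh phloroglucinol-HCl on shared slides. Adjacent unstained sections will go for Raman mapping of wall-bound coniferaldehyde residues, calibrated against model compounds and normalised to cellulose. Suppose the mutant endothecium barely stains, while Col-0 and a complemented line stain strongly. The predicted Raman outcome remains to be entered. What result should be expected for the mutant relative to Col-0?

The forecast depends on how closely the stain and the Raman measurement report the same chemistry. Phloroglucinol-HCl is often treated as a general lignin stain, but its colour comes chiefly from condensation with hydroxycinnamaldehyde residues, notably coniferaldehyde. Weak staining would therefore be an uncertain guide to total lignin. Here, however, the Raman target is coniferaldehyde itself, so the two methods address essentially the same groups, and calibration against model compounds helps separate them from other wall aromatics.

A pale endothecium could also arise from handling or timing. Fresh reagent, equal section thickness and shared slides make fading or uneven treatment implausible, while the ethanol wash removes soluble aldehydes that might inflate the control colour. Poor reagent access is unlikely in cut walls exposed to strong acid. Strong staining in Col-0 shows that the residues have been deposited by the sampled stage, and complementation ties the deficit to the disrupted gene. Even if deposition is merely delayed in the mutant, adjacent sections will share that delay.

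Normalisation deserves the closest attention. A mutant that sheds little pollen may fail to build the endothecial thickenings needed for anther opening, losing cellulose along with lignin. The denominator would then fall as well. Yet the primary wall retains cellulose and carries very little coniferaldehyde, so an endothecium without lignified bands should still give a low ratio. This could moderate the size of the difference, but is unlikely to erase or reverse it.

Retained pollen might contribute fluorescence and aromatic bands from its exine. At stage 12, though, both genotypes should still contain their pollen, and mapping distinguishes the locule contents from the surrounding wall layer.

The entry should therefore predict a markedly lower cellulose-normalised coniferaldehyde signal in the mutant endothecium than in Col-0. Confidence in that direction is high, although the visual intensity of a stain does not support a particular fold change.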